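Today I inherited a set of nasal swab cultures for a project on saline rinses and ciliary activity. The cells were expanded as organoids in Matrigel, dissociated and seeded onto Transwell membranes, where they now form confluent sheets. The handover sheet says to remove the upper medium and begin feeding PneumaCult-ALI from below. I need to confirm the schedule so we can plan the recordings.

Is there any reason to delay? Nasal cells can disappoint when differentiated as intact spheres in Matrigel. Those spheres are mostly solid, and cilia that face inward probably have no room. That is when I would consider four days of growth-factor-free Advanced DMEM/F-12 to enlarge the lumens. Reports on that step differ among laboratories, so anyone using it should check it beside directly switched wells.

My cells, however, are now sheets on membranes. Their cilia will project into the open upper chamber, and their earlier life as organoids does not change that. There is no lumen to open.

I will follow the handover sheet, exposing the upper surface to air and supplying complete PneumaCult-ALI underneath. I will allow the usual three to four weeks, then survey beating in fields chosen across each insert and stain a spare for acetylated tubulin. All the rinse comparisons will stay on inserts, since three-dimensional cultures retain more basal cells and would not be equivalent controls.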